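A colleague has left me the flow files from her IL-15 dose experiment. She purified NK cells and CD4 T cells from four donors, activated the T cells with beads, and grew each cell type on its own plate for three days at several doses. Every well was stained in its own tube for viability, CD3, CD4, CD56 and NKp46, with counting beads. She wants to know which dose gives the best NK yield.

Seeing activated CD4 T cells and NK cells in one experiment makes me pause over CD3. When they share a well, NK cells can take CD3 from their neighbours and look dimly CD4-positive, so strict exclusion undercounts them. In that case I would want a dye added before mixing, or a gate built on positive NK markers.

But hers grew on different plates and were stained in different tubes. The NK cells never met the activated T cells, so I have no reason to loosen anything.

I will gate lymphocytes, singlets and live cells, then take CD3−CD56+ events, with NKp46 as a supporting marker. Any small CD3-bright population is most likely T cell carryover from purification, and it stays out. That is useful here, because IL-15 can support those cells too.

For each well I will convert events to cell numbers using the beads and divide by the NK cells seeded. Then I will plot yield against dose for each donor and suggest the lowest dose at which the curves level off.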